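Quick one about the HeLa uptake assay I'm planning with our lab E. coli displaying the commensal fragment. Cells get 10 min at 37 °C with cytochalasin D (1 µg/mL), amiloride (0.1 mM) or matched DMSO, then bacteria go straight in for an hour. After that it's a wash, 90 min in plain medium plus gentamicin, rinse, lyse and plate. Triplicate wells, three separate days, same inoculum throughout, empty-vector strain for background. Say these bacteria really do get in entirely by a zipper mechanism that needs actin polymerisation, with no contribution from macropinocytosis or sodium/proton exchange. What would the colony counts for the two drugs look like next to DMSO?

A colony in this assay represents a bacterium that escaped gentamicin, stayed in the well through the rinses and survived to be plated. Counts therefore depend on entry, but also on how many intact HeLa cells remain. If neither drug affected entry, both should match DMSO unless something else changed that recovery.

Toxicity is one such possibility, since detached or leaky cells would lose their bacteria and mimic an entry block. A tenfold drop would require losing about nine tenths of the cells. Seventy minutes at these doses is very unlikely to do that. Cytochalasin D makes cells retract and round up, so rough washing could cause some loss, but gentle handling and a look at the monolayer before lysis should suffice.

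The opposite error could arise because cytochalasin D is reversible. Bacteria stalled at the surface might enter after the wash and hide the inhibition. However, gentamicin arrives as the drug leaves, and at a usual dose of 50 to 100 µg/mL it starts inflicting lethal damage within minutes, while the actin cortex is still recovering. Erasing the difference would require that brief overlap to rival a full hour of unhindered entry. A small residual count is more plausible, provided gentamicin follows the wash promptly.

Amiloride could also lower counts through effects unrelated to sodium/proton exchange, but these are mainly a concern at the millimolar doses often used to block macropinocytosis. At 0.1 mM for this period, substantial interference with actin assembly or bacterial viability is unlikely.

Under the stated mechanism, cytochalasin D should cut colony counts sharply, to roughly a tenth of DMSO or less, approaching the empty-vector background. Amiloride should give counts close to DMSO. The reverse inference is weaker, because 0.1 mM amiloride inhibits incompletely in sodium-rich medium, so an unchanged count would not by itself exclude macropinocytosis.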